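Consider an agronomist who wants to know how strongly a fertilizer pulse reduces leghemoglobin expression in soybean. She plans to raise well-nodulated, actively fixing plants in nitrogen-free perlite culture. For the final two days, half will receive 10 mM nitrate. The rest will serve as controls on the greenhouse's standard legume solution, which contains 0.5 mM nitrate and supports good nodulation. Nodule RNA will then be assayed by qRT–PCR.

Good nodulation shows that a solution lets nodules form. It does not show that their genes are unaffected. In Lotus japonicus raised without nitrate, two days at 0.5 mM can remove about one-third to two-thirds of leghemoglobin transcripts, depending on the gene. Soybean may behave differently, but the agronomist risks measuring from an already lowered baseline and underestimating the fertilizer's effect. Her two groups could never reveal this, because both receive nitrate.

The design needs a third group that stays at 0 mM. All three are harvested at the same age, and each leghemoglobin gene is normalized to the geometric mean of two stable reference genes. A parallel 10 mM KCl group checks for salt effects if the pulse is KNO₃.

Writing E for normalized expression, the fraction lost at each dose is:

Fraction lost = 1 − E(dose)/E(0 mM)

The Lotus figures cannot serve as a correction factor for soybean. She should grow the nitrate-free group and calculate the loss at both 0.5 and 10 mM from it.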